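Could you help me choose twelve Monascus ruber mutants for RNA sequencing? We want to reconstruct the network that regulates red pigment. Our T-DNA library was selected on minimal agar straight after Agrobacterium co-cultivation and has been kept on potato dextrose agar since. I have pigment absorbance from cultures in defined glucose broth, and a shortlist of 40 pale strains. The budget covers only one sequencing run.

Most people would sequence the twelve palest, but that could favor starving strains. Auxotrophs can survive minimal selection, possibly fed by neighboring hyphae and bacteria, and a pigment screen in defined broth concentrates them.

First obtain bacteria-free, single-spore isolates of all 40. Spot equal numbers of washed spores separately on rich, antibiotic-free selection and screening media, including the parent, and compare after a week. Where only rich medium supports good growth, test whether supplements restore both biomass and color. Choose your twelve from strains that stay pale at normal biomass.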